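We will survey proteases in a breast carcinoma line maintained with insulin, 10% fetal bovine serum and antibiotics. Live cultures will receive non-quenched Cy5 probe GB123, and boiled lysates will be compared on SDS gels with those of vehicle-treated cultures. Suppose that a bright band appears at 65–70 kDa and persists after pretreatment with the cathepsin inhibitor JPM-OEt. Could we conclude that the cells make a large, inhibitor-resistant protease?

The vehicle control takes away dye, scaffold and warhead together, whereas the claim concerns the warhead alone. Whenever a control removes more than the feature under test, the remainder's effects are attributed to that feature. In fly muscle, the driver used to express a transgene can itself alter synaptic responses, so a wild-type comparison wrongly implicates the transgene.

Here the dye-bearing scaffold is the untested remainder, and it could lead you to announce an enzyme that does not exist. Surviving the gel seems to prove that the warhead reacted, but for this probe family it does not. Non-quenched Cy5 probes label serum albumin without a warhead, leaving a strong band near 66 kDa that withstands SDS-PAGE and inhibitor pretreatment. The reason it holds is unknown.

Your band would most likely be albumin. Please add the nonreactive amide analog GB125, matched to GB123 at 1 µM for four hours. Expect the upper band to be strong with both, and weak with quenched GB119. Probe incubated in complete medium without cells should also reveal whether serum is the source. Reserve claims of cathepsin activity for bands that the inhibitor suppresses and GB125 fails to label.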